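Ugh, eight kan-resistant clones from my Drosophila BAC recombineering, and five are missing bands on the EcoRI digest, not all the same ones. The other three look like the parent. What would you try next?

I'd go on with the three that look like the parent. The other five probably deleted between repeats during Red induction, so discard them.

1. Check the predicted EcoRI pattern, since a correct insertion can hide among comigrating bands.
2. Restreak on kanamycin plus chloramphenicol, then PCR both junctions and across the site. You want both junctions and no wild-type product.
3. Confirm with a second enzyme that gives an obvious shift, then sequence and freeze.

If all three are unmodified, suspect template plasmid carryover, and DpnI-treat and gel-purify the cassette. If you repeat, digest several parent colonies first to exclude existing deletions, check the arms for repeats, and keep induction brief (15 minutes at 42 °C for heat-inducible strains). Should deletions persist, try an overlapping BAC. If your cassette is rpsL-kanamycin, try reversing it first, since its orientation may affect BAC stability at some loci.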